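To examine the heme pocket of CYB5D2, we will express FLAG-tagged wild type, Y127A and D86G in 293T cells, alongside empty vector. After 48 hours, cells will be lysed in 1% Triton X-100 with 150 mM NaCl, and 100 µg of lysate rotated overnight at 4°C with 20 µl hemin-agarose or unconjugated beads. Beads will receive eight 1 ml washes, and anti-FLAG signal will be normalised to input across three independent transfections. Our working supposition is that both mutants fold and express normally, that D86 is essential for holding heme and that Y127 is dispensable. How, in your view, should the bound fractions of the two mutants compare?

The straightforward expectation is that Y127A will bind hemin-agarose about as well as wild type, while D86G will fall to or near the level seen on unconjugated beads. Both are assumed to fold and express normally, and normalising to input removes modest differences between transfections, so the bound fraction should follow the ability to hold heme.

Because this is crude lysate, CYB5D2 could in principle ride onto the beads on another heme-binding protein. To erase the difference between the mutants, that partner would have to bind CYB5D2 regardless of D86, be plentiful enough to capture a comparable share of an overexpressed protein, and hold on through eight 1 ml washes. Nothing here points to such a partner. CYB5D2 has its own cytochrome b5-like heme-binding domain, and the beads offer a large excess of ligand, so direct capture is much the simpler route. A small amount of indirect binding would only add a faint background to the D86G lane without changing the ranking.

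The straightforward expectation therefore holds. Y127A should give a substantial bound fraction, similar to wild type, and D86G should give little or none despite a normal input band. Empty vector should show no specific FLAG band, and unconjugated beads should retain little of any variant. Across the three transfections, the expected order is wild type and Y127A roughly equal, with both well above D86G.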